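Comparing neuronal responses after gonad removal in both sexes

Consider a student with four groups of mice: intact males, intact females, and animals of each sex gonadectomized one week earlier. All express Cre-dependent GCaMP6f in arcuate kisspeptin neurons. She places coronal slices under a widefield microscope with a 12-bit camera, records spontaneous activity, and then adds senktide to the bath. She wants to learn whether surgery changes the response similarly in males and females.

Conventional practice is to optimize the image on control tissue and reuse those settings, but here that can saturate the camera. In either sex, gonadectomy can multiply resting fluorescence several times over, despite a constitutive promoter, seemingly equal indicator protein and no increase in spontaneous events. The stronger senktide response adds to this baseline, and clipping could conceal a real sex difference.

The student should first stimulate trial slices from all four groups and examine the raw peaks. This also checks an effect whose magnitude rests on little evidence. Where one illumination level cannot accommodate every group, she should match baseline histograms by changing light power alone, with exposure and gain held steady. A useful starting point puts the 90th percentile below about 30% of range, or roughly 1,200 counts on her camera.

She should record measured power, compare bleaching, and ensure that responding cells never reach 4,095 counts. Responses are then expressed as (F − F0)/F0, with the caution that greater resting fluorescence, F0, makes the same absolute increase appear smaller.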